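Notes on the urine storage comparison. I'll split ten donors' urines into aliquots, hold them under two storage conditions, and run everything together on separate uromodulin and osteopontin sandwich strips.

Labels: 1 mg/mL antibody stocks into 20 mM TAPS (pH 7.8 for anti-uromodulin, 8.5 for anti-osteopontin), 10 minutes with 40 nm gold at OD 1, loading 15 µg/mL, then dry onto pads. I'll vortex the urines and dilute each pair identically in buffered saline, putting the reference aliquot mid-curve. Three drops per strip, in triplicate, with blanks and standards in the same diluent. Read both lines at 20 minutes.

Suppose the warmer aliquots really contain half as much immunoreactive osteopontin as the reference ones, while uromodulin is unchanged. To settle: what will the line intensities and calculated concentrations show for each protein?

The warmer aliquots will give weaker osteopontin test lines and calculated concentrations about half those of their paired references. Uromodulin test lines and concentrations will match within replicate scatter. Control lines should stay clear and broadly similar on both kinds of strip.

In a sandwich assay, less antigen bridges less gold to the test line. With the reference mid-curve, a halving moves the signal down the working range, away from any high-dose hook. The intensity need not fall by exactly half, because the response is not strictly linear, but reading it against the standards recovers the twofold difference. Identical dilution within each pair preserves that ratio.

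Could the gold be too thinly coated to withstand the saline? At OD 1, 40 nm gold contains roughly 10¹¹ particles per mL, and 15 µg/mL IgG supplies about 6 × 10¹³ molecules per mL. That is around 600 antibodies per particle, whose surface has room for only a couple of hundred. Adsorption takes minutes in dilute, mildly alkaline buffer, so sparse coverage is unlikely. Paired aliquots also bring the same salt to the same conjugate, leaving no reason for salt-driven aggregation to favour either storage condition.

Absolute concentrations will vary among the ten donors, but the warm-to-reference ratios should cluster near 0.5 for osteopontin and 1.0 for uromodulin.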